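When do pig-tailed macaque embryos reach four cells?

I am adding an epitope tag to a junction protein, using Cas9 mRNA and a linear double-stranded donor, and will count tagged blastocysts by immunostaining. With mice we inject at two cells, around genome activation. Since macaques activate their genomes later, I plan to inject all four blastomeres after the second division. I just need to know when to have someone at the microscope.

Best answer: Have someone there from about six hours after sperm injection, and inject once two pronuclei show. Chasing genome activation backfires in cynomolgus embryos: zygotes integrate donors best, 2-cell embryos far less often and 4-cell embryos least, even with every blastomere injected. To gain more, co-inject CasRx mRNA (100 ng/µl) and three or four POLQ guides (50 ng/µl each), which temporarily weakens a competing repair pathway. Support for this ranking is thin and your species may differ, but delay injection only if that outperforms zygotes injected from the same collection.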